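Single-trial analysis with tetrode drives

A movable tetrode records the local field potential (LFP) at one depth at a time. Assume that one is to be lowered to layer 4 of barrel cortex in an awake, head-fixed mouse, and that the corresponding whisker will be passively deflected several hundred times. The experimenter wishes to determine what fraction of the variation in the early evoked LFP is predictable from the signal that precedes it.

Choose the band of the prestimulus power ratio separately for each recording. Using 2-s baseline spectra, compute R = P(1–f Hz)/P(1–50 Hz), where P is band power, for f between 5 and 40. Select f by five-fold cross-validation on 70% of trials. The optimum is typically near 27 Hz.

The traditional f = 5, inherited from anesthesia, understates predictability in awake mouse barrel cortex. Tuning yields about one and a half times the held-out variance explained, possibly because quiet and active wakefulness differ well above 5 Hz. One wire suffices, since a single LFP channel near layer 4 predicts as well as combined depths after tuning.

Each candidate R is paired with activation, the mean voltage from −10 to 0 ms minus that from −1000 to −200 ms. A Gaussian-kernel support vector machine then predicts quintile means for two principal components of the first 25 ms of response, measured from onset voltage. Filters must not leak the response backward.

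Report variance explained on the remaining 30% of trials, with shuffled labels marking chance.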